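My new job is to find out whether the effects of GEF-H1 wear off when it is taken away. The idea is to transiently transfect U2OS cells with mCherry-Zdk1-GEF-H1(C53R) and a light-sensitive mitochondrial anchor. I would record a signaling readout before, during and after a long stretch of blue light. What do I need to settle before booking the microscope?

Above all, I need to see the cargo go back in every cell I use. Good release doesn't promise that. If GEF-H1 remains free after lights-off, a readout that stays high tells me nothing about reversibility.

So I'll record mCherry by epifluorescence throughout, including about half an hour of darkness. I'll draw a cytosolic region clear of the nucleus and crowded mitochondria. I want its intensity to climb under blue light, then sink toward its original value while the mitochondrial pattern comes back.

Which anchor should I use? The case against plain TOM20-LOV2, that it aggregates and recaptures poorly, rests on casual observation. Still, I'm starting fresh, so I'll choose NTOM20-CCL-moxBFP-CCL-LOV2 without assuming a large gain. Even with it, only about half the cells recover after prolonged light.

That settles the booking. I'll image roughly twice as many cells as I need, sort them by cargo return before opening the signaling channel, and test for reversal only in those that recover. The count of rejected cells will go beside the result.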